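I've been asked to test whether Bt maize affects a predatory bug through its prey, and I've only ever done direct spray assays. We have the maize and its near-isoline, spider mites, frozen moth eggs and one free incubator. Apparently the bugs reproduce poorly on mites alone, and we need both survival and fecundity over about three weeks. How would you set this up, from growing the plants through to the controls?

I would compare Bt with the near-isoline on two diets: maize-reared mites alone, and mites alternating with moth eggs every two days. Spider mites carry plenty of Bt protein while generally being unharmed, and the eggs sustain reproduction. However, egg-fed bugs can largely wait out two days of poorer prey, so alternation may deliver far less than half the dose and make avoidance look like tolerance. Offering both together probably delivers less still. Keep mites alone as your worst case, since even poor laying can be compared.

How much your bugs cut back is uncertain, so pilot both diets for several cycles, checking laying and counting mites eaten against predator-free dishes.

- Sow both lines weekly under identical, insecticide-free greenhouse conditions. Infest at four to five leaves and keep separate mite colonies on each for at least three weeks.
- Assuming Orius, pair newly emerged adults for two or three days, then house females singly in ventilated dishes with water and a bean pod section for laying. Aim for 40 to 50 per treatment, refining this from the pilot's variability.
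- Use 25 °C, about 70% humidity and 16 hours of light. One incubator is fine if you intermix coded dishes and rotate shelves.
- Run the four main groups, starting half the alternating females on each food. Add smaller controls: eggs only as a health check, plus no prey and eggs alternating with no prey to show what the mites contribute. For a positive control, follow the isoline schedule with mites dosed with a stomach poison, at a piloted concentration, to show you can detect harm.
- Supply equal, excess prey, count leftover mites at each change and record survival daily for 21 days. Change pods every two days, count eggs and keep a subset to score hatching. Set a validity threshold beforehand, such as 80% survival on eggs only.
- Measure Bt protein by ELISA in leaves, mites and extra bugs from both lines and diets. Sample bugs straight after a mite period, in pools of five to ten, because the protein clears quickly.

Analyse survival with a log-rank test and total eggs per starting female with a negative binomial model, comparing lines within each diet. Report mite consumption, and confidence intervals to show how large an effect you can exclude.

If females barely lay on mites alone, offer mites constantly with a small, fixed egg ration, checking that mite consumption stays high. Start with young nymphs if development also matters, allowing about two extra weeks.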